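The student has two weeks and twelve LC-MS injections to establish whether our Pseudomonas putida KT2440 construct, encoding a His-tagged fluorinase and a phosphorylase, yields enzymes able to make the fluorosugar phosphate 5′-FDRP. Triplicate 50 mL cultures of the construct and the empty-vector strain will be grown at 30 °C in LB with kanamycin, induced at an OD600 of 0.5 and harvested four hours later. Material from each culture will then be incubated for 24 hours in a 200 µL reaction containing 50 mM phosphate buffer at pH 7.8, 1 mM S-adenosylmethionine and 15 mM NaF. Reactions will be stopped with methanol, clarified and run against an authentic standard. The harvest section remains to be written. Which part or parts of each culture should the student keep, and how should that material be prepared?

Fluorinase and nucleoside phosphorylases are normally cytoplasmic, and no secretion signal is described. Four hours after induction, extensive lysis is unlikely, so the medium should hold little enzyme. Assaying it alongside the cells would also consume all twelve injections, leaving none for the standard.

The medium would still deserve keeping if product could have collected there before harvest. However, the cultures grow without added fluoride, which first appears in the 200 µL reaction. There is therefore no 5′-FDRP to recover from either fraction, and the harvest only has to deliver active enzymes.

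Both enzymes must then meet their substrates. S-adenosylmethionine enters intact cells poorly, so the cells should be broken without heat or solvent. Nickel purification would give cleaner material, but only the fluorinase is clearly described as tagged, so it could discard the phosphorylase. A crude extract retains both. It also contains phosphatases, although the reaction's phosphate and fluoride inhibit many of them, and the empty-vector extracts will reveal host background.

The student should keep the pellets and discard the medium. Harvest each of the six cultures separately at 5,000 × g for 10 minutes at 4 °C, wash in cold 50 mM phosphate at pH 7.8, and resuspend in 1 to 2 mL of that buffer. Sonicate in short pulses on ice, then centrifuge cold at about 16,000 × g for 20 minutes. Use the soluble extracts fresh, at equal total protein per reaction. This leaves six injections for standards, blanks and repeats.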